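Fusing a peptide to the protein 14-3-3 is meant to show, in a crystal, how the peptide binds once a kinase has phosphorylated it. Sometimes the joining linker occupies the site instead, running the opposite way, probably because it too receives a phosphate. A coarse map can conceal the swap.

Fragmenting a molecule in a mass spectrometer is meant to reveal its existing parts. Certain pyrroloiminoquinone alkaloids, however, release methane or a methyl radical despite having no methyl group, probably through reshuffling of the core. Analysts may then assign a group that was never there.

Both methods appear to reach beyond their assigned target, and the result resembles something expected.

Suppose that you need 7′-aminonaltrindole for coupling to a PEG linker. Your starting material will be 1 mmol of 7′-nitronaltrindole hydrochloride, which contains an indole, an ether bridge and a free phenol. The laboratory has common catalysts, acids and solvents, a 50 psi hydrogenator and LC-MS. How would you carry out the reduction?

Any method will expose several sensitive groups to reactive conditions, together with whatever accompanies the substrate, so ask what else could form.

| Part | Crystal | Spectrum | Reduction |
|---|---|---|---|
| Active step | Kinase | Collision | Catalytic mixture |
| Probable extra target | Linker | Ring core | Phenol ring |
| Tempting reading | Intended peptide | Methyl group | Desired or over-reduced amine |

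The pattern warns of lost yield and a second amine that also couples, but supplies no mechanism. The fact to learn is that Pd/C hydrogenation in HCl buffer can give a monochlorinated amine (+34 Da) from this substrate, by an unknown route. Better interpretation can rescue a spectrum, whereas here you must change the preparation.

Convert the salt to the free base as a precaution, since it brings its own chloride. Hydrogenate over Pd/C using acetic acid, with no HCl. Check the crude in positive mode for the target at 430.21 and for a 3:1 pair at 464.17 and 466.17 before assuming over-reduction. Avoid negative mode, where a simple chloride adduct mimics that pair. Separate out any chlorinated amine before adding the linker.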